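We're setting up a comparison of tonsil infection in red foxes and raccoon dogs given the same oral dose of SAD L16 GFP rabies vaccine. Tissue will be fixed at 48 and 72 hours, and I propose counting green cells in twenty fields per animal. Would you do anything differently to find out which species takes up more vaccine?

I would locate cells by nucleoprotein (N) antibody staining, then log GFP for each. Fox tonsils contain some N-positive cells that aren't detectably green at these times. Their frequency is unmeasured, and whether raccoon dogs share the pattern is unknown, so GFP alone could distort your comparison. Use identical imaging and uninfected controls from both species. Wherever N-only cells are numerous or increasing, identify them with cell-type markers, counting intact epithelial cells with inclusions and reporting phagocytes and remnants separately. Compare green counts alone only if N-only cells stay rare in both species.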